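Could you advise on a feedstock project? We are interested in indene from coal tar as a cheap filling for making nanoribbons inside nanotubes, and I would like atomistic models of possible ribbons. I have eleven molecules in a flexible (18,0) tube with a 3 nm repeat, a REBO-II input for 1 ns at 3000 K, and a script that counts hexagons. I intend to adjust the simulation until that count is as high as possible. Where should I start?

Set the attractive C–H exponent β to 1.54 Å⁻¹ in place of 1.4344, and score flatness and bound hydrogen alongside hexagons. This softens the bond to about 3.8 eV, freeing enough sites for fusion while leaving the edges capped. The default bond blocks fusion, whereas a much weaker one encourages closed cages, which your present script could rate highly.

First, prepare eight jobs covering β = 1.50 to 1.57, spaced by 0.01. Only one or two may suit indene. Ramp each at 100 K/ps, perform your planned hold and minimize, without ever deleting detached hydrogen.

Next, fit a plane to the guest atoms and average their distances from it. Among hexagon-rich products, look for roughly 0.6–0.8 Å and around three bound hydrogens per ten guest carbons. Move β down if you see bare shells, and up if you see unjoined, hydrogen-laden pieces.

Finally, repeat the best settings from fresh packings, whose influence is untested. Because you are tuning toward ribbons and omitting catalysts, success will not show that real indene prefers ribbons to inner tubes.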